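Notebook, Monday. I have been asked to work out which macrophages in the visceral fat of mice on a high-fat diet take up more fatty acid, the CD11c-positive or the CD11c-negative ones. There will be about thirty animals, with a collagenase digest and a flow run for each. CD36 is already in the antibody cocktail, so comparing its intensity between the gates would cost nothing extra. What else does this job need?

I need a reason to believe that CD36 follows uptake in these cells. In the peritoneum of naive mice it points the wrong way, with MHCII+CD206+ macrophages showing less surface CD36 than F4/80-high residents while taking up more BODIPY C16. That doesn't tell me the order in fat, but I shouldn't commit thirty animals to the stain without a comparison.

I'll split the digests from the first few mice. One part gets the usual CD36 stain on ice. Another gets 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, followed by two cold washes, viability and subset staining, and immediate acquisition. I'll also run a tube without BODIPY, because lipid-laden cells can be quite autofluorescent and each gate needs its own background subtracted.

Then I'll see whether both readouts put the same subset on top within each mouse. If they do, I'll use CD36 as a rough guide for these subsets on this diet. If they don't, I'll run the uptake assay on the whole cohort and report that.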